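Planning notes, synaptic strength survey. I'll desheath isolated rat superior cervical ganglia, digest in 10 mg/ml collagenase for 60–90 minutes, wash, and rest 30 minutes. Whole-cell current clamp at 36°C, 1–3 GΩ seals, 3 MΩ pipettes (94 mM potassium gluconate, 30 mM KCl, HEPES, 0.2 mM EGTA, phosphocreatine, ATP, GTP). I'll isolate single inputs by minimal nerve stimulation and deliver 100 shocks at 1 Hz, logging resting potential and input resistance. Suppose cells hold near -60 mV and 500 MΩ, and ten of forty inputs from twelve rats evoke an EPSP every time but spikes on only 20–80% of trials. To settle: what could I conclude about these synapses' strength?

These ten inputs would be of intermediate strength, with EPSPs that straddle spike threshold. Under these conditions, about a quarter of sampled inputs can fire the cell alone but do so unreliably, so a strict division into weak, subthreshold synapses and strong, always effective ones would miss them.

Could the missing spikes just be minimal stimulation failing to excite the axon? That would give trials with no EPSP, and here every shock produces one. The axon is firing and releasing transmitter, and the failure lies between EPSP and spike. Ordinary fluctuation in the number of quanta released, with small variations in potential and threshold, is enough to explain it.

Recording damage could make a strong input look marginal if it introduced a large leak, but cells holding near -60 mV and 500 MΩ with gigaohm seals are not appreciably shunted. The temperature is near physiological, and 1 Hz is within the normal range of preganglionic firing.

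For each input, report firing probability over the 100 shocks, which has a standard error of roughly 4–5 percentage points if trials are independent. Values of 20–80% are thus well clear of both never and always. Report prevalence as 10 of 40 inputs from twelve rats, or 25% (95% interval roughly 13–41%, ignoring clustering by rat), and classify these as threshold-straddling synapses at 1 Hz in the isolated ganglion.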